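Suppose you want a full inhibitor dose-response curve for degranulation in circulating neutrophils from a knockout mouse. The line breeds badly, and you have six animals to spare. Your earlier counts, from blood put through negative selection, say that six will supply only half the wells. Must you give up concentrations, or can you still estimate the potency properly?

Neutrophils in mouse blood often travel with platelets attached, so your final counts can fall well below what the blood contained. Selection probably throws those pairs away, and slow centrifugation cannot separate them. Before trimming your curve, consider depleting platelets in the donors, with ethical approval, using anti-GPIbα several hours to a day before bleeding. Yield may more than double. That expectation rests on little evidence, so first use wild-type mice and an isotype control to verify that you recover a greater fraction and that the cells degranulate normally.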